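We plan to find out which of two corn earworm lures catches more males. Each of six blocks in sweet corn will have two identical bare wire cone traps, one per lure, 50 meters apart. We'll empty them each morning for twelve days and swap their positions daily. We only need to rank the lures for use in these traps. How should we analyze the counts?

Most people would worry about one lure getting the better spot, but your daily swap covers that.

A subtler matter is that you're counting arrivals at an odor source, and animals following a scent may also need to see their target. Earworm males appear to use brightness against foliage even at night, and bare wire cones catch fewer than cones wrapped in white cheesecloth. Your totals may well be lower than they could be. For appearance to pick the winner, though, it would have to differ between treatments, and both lures sit in the very design you intend to use.

So run the bare traps as planned. Divide each catch by its block's total for that night, omitting nights when the block caught nothing. Average one lure's share within each block, and test whether those six averages differ from one half. Report the raw counts alongside them.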